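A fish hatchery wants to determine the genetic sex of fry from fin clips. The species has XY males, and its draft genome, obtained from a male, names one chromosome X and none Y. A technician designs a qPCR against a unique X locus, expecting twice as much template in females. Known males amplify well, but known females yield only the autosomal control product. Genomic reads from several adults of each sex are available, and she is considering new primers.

**1. Why might new primers at this locus change nothing?**

The females may not possess the locus. Sequence from the donor's Y can be assembled into the X or an autosome, sometimes in megabase blocks. The chromosome name therefore does not guarantee two copies in females.

**2. How should she find out what she has targeted?**

She should express each adult's coverage relative to its autosomal coverage, counting empty sites as zero, and compare the sexes window by window. Females have about double the male depth in X-specific sequence and equal depth in shared sequence. Where they have less than about 30%, the region is a Y candidate. A PCR product in further known males and none in females, with working controls, would confirm a useful presence-or-absence sex marker.

**3. Would higher female coverage rule out Y?**

It would not. Reads from repeats or a similar X copy can map there, and young sex chromosomes may show almost no depth difference. She should still test the amplicon in fish of known sex.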